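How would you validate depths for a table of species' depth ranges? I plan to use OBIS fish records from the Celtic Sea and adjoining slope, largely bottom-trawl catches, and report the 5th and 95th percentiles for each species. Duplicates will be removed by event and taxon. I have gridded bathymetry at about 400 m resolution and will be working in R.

Best answer: Repeated uploads are what most people would warn you about, but your deduplication covers those.

I'd look at the fact that your measurements should nearly equal the reference value that would serve as their maximum. When two imperfect estimates describe the same quantity, one often exceeds the other without either being seriously wrong.

Trawl depth and pixel depth are such a pair, which is probably why rejecting everything beneath the grid can remove about half of depth-bearing records. The losses fall largely on the shelf, and the remainder can be just 5% benthic. For a species spanning shelf and slope, losing shelf catches could push your percentiles too deep.

Reports are mixed, so find your own rejection rate from a random draw of records. Then keep two checks apart. Exclude catches reported below 500 m whose positions are on the shallow side of that contour, a test that may catch only 0.3%. For the others, subtract pixel depth from sampling depth, both positive downward, and flag excesses greater than the stated depth accuracy. Calculate your percentiles with and without the flagged catches, and publish both versions along with each check's tally.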